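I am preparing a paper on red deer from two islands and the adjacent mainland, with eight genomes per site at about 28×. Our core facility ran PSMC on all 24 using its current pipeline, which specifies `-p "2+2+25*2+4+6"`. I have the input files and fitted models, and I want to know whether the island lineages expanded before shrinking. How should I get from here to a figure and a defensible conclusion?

The `2+2` at the start of your pattern means that the first time interval was split for every deer. That is a common remedy for a false recent peak, but it can also introduce one, and animals of the same species respond differently. Such a peak would look just like the expansion and contraction you are asking about.

1. Rerun all 24 with the unsplit `"4+25*2+4+6"` and with `"1+1+1+1+25*2+4+6"`, retaining the facility's other options. The unsplit run is the crucial addition, since two split runs could share an artifact of splitting.

2. Draw one panel per deer containing its three curves. Look for a lone recent step towering over those beside it. If any pattern makes it vanish, it is probably artificial.

3. Pick the least spiky pattern for each deer, even if that gives you a mixture. A workable score is the step's effective population size divided by that of the taller adjacent step, although there is no established threshold. Where all three are clean, use the unsplit version. Do not penalize a broad hump or favor a curve because it suits the island story.

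4. Confirm that the deeper past is consistent across patterns and that the chosen curves resemble one another within each site. Bootstrap every deer under its own pattern. Call a period unresolved if an isolated spike survives all three runs.

5. Consider expansion only where a rise covers several intervals and withstands the comparison. Population structure and admixture remain alternative explanations. Any recent contrast between island and mainland must also show up when both use the same pattern.

6. Put the selected curves in the figure, state the rule and each animal's pattern, and place the other runs in a supplement.

The smoothest curve has not been shown to be the true one, so check the younger portion with SMC++. None of these settings makes PSMC dependable within about a thousand generations of the present.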